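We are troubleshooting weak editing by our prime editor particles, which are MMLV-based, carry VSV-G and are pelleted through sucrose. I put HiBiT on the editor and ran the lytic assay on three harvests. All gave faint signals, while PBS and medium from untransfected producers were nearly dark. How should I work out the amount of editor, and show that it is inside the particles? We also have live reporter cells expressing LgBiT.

First establish that the light comes from your tag. MMLV/VSV-G particles with no HiBiT can luminesce in this assay while both of your blanks stay dark. The cause is unsettled, and you need to measure its size in your own material, since it could account for a faint signal entirely.

1. Make about three independent preparations with the same editor lacking HiBiT, in parallel with tagged ones. Keep transfection, harvest and pelleting identical. This control matters more than anything else here.
2. Run a p30 capsid ELISA on each preparation, since equal volumes need not hold equal numbers of particles.
3. Load both kinds onto one plate, undiluted and diluted tenfold and a hundredfold. Include buffer and HiBiT standards.
4. Take the buffer value off every reading and keep the points in the linear range. Compute S = T − U × (Pt/Pu), with T the tagged reading, U the untagged reading, and Pt and Pu their respective particle inputs.
5. Scale the untagged readings to the tagged input and find the standard deviation between preparations. Repeat wells from one preparation will not do. If S is more than three times that deviation, convert it to editor using the standards. If not, the editor is undetected above particle background.
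6. Verify a weak positive with an antibody against the editor. Close replicates and a straight dilution series are insufficient, as background can give both.
7. Test whether the editor is enclosed by protease protection, treating untagged particles in the same way. Background from internal proteins could survive digestion and resemble packaged editor.

If improved loading eventually puts you around a hundredfold above untagged particles, the correction will hardly matter. Give the reporter cells their own untagged control, because particles that read near baseline in live cells can still give signal in the lytic format.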